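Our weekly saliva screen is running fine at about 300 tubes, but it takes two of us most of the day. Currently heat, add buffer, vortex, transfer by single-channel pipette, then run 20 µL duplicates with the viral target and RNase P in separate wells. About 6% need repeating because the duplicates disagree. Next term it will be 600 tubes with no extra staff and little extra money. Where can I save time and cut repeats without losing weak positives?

I'd combine the viral target and RNase P in one well and switch to multichannel loading. That fits 600 samples, still in duplicate, into the wells you use now. Put the virus on FAM and RNase P on HEX or Cy5, and limit the RNase P primers, starting around 100 to 150 nM, so they don't outcompete weak positives.

For the repeats, look at which duplicates disagree. If it's RNase P or strong viral signals, suspect mucus and debris. Vortexing just before transfer stirs up particles that can suppress the viral signal even when RNase P looks normal. Let the racks settle for at least five minutes, or spin for about 2 minutes at 2,000 × g, then transfer the upper liquid once into a 96-well plate and load from that with an eight-channel pipette, without remixing. If samples stay stringy, try proteinase K before heating. Disagreement only beyond about Cq 35 is usually sampling chance, so retest those as possible positives.

Barcoded tubes and racks matching the plate layout will save more time. Single wells would halve the cost again, but miss some borderline positives, so do that only if you still need to. I'd avoid pooling or reducing the saliva input for the same reason.

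Before term, compare old and new workflows on a week's samples, stored weak positives and 20 spiked replicates near your detection limit, aiming to detect at least 19. Settling and spinning don't help in every lab, so also test a few dozen individually spiked salivas, both freshly vortexed and cleared. The real positives matter because spinning could remove cell-associated virus.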